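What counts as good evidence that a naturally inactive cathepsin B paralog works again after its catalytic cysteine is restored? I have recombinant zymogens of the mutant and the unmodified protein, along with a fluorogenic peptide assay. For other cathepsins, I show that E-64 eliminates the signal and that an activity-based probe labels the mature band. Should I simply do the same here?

Make the unmodified parent your benchmark. Repairing the cysteine need not repair ligand binding, so an active mutant may fail both usual tests. It may also rapidly destroy itself. Evidence is sparse, so test several short activations with immobilized pepsin, stop with 10 µM pepstatin A, spin, and assay immediately. Look for reproducible cleavage increasing with processing and concentration, with the identically treated parent and pepsin-only mock at background. Verify protein digestion in pepstatin and survival of processed parent on a gel. That pattern supports rescue despite weak inhibition or absent labeling.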